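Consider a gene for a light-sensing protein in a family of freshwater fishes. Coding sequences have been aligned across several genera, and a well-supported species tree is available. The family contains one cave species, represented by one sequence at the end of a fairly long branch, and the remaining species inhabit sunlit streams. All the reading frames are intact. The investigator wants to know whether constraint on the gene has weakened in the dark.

The usual approach is to label all cave branches as test and run RELAX once. Its flaw appears when those branches span several lineages: they must share one intensity parameter, so intensification in one can conceal relaxation in another. Major subclades then need their own tests. Here, however, the cave group is a single branch. No lineages are being pooled, and the ordinary analysis is appropriate.

Check the codon alignment, label the cave branch as test, and specify the stream branches as the reference. Fit ω(test) = ω(reference)^K, where ω is dN/dS. Compare this fit with the model fixing K at 1, using a likelihood ratio test with one degree of freedom. A significant K below 1 indicates relaxation, and a significant K above 1 indicates intensification. Check the estimate against branch-model dN/dS and report it for the cave lineage.

One branch provides limited power, so a nonsignificant result leaves the question open. Significant relaxation would not establish loss of function, because intact, expressed genes can also show it.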